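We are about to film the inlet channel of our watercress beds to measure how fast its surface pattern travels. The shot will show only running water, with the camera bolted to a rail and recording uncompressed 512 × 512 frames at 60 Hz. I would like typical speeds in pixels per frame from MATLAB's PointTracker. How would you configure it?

Give it a 129 × 129 BlockSize and set NumPyramidLevels to 1. With no distinct objects on the water, the stock 31 × 31 window and three levels report big displacements that never occurred. Changing both makes these rarer, though processing will take longer.

Also avoid the 0.25-pixel forward-backward cutoff that suits solid targets, because it would cost you most of your tracks. Eight pixels is a reasonable working allowance, even though it is not proven superior to intermediate ones. Set MaxBidirectionalError to 8 and process your inlet footage with those three values.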